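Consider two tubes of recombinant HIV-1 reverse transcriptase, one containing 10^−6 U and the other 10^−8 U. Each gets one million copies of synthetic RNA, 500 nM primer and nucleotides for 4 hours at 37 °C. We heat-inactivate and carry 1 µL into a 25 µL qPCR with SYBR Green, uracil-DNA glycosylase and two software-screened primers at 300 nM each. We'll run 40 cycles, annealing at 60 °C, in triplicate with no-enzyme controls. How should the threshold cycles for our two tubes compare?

Let's start with what the qPCR counts, which is cDNA. If cDNA is proportional to enzyme, a hundredfold difference gives log2(100), or 6.6 cycles, at perfect efficiency. We need to see whether either end of that range gets squeezed.

At the top, could four hours let the stronger tube exhaust its RNA? The unit definition suggests plenty of capacity, but units are measured with abundant template. Assuming a 20 µL reaction, our million copies are only about 80 fM. Very roughly, 10^−6 U is a few hundred thousand enzyme molecules, also tens of femtomolar. Encounters are therefore limiting. Even at a generous association rate of 10^8 per molar per second, we would copy only several percent of the RNA. We would need to copy about half to lose even half a cycle, so exhaustion is unlikely to matter.

At the bottom, could background hide the weaker tube? The same rough estimate gives it up to a few hundred cDNA molecules, with tens or fewer reaching the qPCR. That is late but within reach of 40 cycles. SYBR Green also reports primer dimers, and any DNA contaminating the RNA would amplify, since the glycosylase removes only uracil-containing DNA. Background would have to rival the weak tube's signal to cost us a cycle. Screened primers at 300 nM and 60 °C make dimers less likely to do that, and our no-enzyme controls and a melt curve will show either problem.

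So we expect the 10^−6 U tube to cross threshold about 6.6 to 7 cycles earlier than the 10^−8 U tube. The weaker tube will probably come up in the thirties, with more scatter, and we can trust the gap if it gives the correct melt peak and stays at least three cycles ahead of the no-enzyme controls.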